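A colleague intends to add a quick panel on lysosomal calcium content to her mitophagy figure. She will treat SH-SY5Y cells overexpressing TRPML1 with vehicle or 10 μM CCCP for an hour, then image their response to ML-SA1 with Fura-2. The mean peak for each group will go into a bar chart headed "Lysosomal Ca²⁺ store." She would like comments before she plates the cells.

Using the agonist peak to size the store is routine, but here it misleads. This pretreatment makes the ML-SA1 peak bigger and the response to GPN, a crude store indicator that bypasses TRPML1, smaller. Oxidation has probably left the channel more responsive.

She should plate additional sister coverslips for GPN alone and image both sets in Ca²⁺-free buffer with 1 mM EGTA. Her legend should not claim drainage through TRPML1, which the contrast cannot prove. I recommend two charts, headed "GPN response" and "ML-SA1 response."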